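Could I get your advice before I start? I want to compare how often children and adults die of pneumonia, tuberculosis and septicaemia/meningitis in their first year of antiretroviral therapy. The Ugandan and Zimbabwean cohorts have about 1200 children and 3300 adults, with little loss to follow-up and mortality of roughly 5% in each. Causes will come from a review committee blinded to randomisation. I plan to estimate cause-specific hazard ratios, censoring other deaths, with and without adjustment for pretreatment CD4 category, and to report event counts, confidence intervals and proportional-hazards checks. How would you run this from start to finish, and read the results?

I'd start by counting the events. Five percent gives about 60 child deaths and 165 adult deaths, and each cause takes only a share. If one accounted for 10 children and 25 adults, the 95% interval would run from roughly half to twice the estimated hazard ratio. You can detect large differences, but a non-significant result won't establish similarity.

Does censoring other deaths cause trouble? It is correct for cause-specific hazards, and with 95% surviving, competing deaths remove few people from risk. For absolute risks, I'd still use cumulative incidence functions.

I'd fix the cause definitions beforehand, keep unknown causes as their own category, and tabulate them by cohort, since tuberculosis is harder to confirm in children. Follow-up would run from treatment initiation to death, last contact or one year. Then I'd fit a Cox model for each cause, first with child versus adult alone and then adding CD4 category, using percentages for the youngest children. With so few events, I'd add no further covariates, and I'd inspect residual plots because proportional-hazards tests will be weak.

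A ratio that moves towards one after adjustment suggests that starting immunodeficiency explains part of the difference. One that persists suggests a difference between the age groups beyond CD4 category.

So go ahead as planned, report counts, cumulative incidence and both hazard ratios for each cause, and read wide intervals spanning one as inconclusive.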